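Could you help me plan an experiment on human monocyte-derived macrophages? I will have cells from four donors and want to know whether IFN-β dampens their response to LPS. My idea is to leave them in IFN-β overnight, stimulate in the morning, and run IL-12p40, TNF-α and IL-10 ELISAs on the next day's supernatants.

Your overnight incubation could affect the answer. In C57BL/6 mouse bone marrow-derived macrophages infected with M. tuberculosis H37Rv, 2 ng/ml IFN-β suppresses IL-12p40 when it accompanies infection, yet enhances it when given 8 or 12 h before. TNF-α follows with a smaller enhancement, and IL-10 goes up regardless. This isn't established for human cells or LPS, but an overnight arm alone would leave you unable to spot it.

Split each donor's cells between 2 ng/ml human IFN-β given 12 h before LPS and the same dose given with LPS. Pair each arm with vehicle plus LPS, keeping medium changes identical. Stimulate all wells at once, harvest at 24 h, and calculate treated-to-control ratios within each donor.

Where both arms move a cytokine similarly, one conclusion covers both. Where they disagree beyond replicate scatter, describe them separately and add intermediate times. If nothing moves, verify that your IFN-β is active at this dose. You will learn whether timing matters, though not why. Include both arms from the first donor onward.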